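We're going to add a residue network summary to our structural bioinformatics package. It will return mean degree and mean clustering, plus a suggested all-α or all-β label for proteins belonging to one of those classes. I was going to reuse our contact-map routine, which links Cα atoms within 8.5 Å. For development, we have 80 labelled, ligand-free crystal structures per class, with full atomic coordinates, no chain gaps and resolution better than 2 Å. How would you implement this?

Give this function its own cutoff parameter. Inheriting 8.5 Å would make the classes overlap and leave users thinking that the summaries are uninformative. The same two numbers separate the classes near 5.5 Å, within a narrow window that opens below about 6 Å and has closed by 5.0 Å.

1. Build Cα graphs, chain neighbours included, at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å.
2. Return k = 2E/N, where E is the edge count and N the residue count. Return C as the residue mean of 2t/[d(d−1)], with d the degree and t the number of edges between that residue's neighbours.
3. Train a logistic regression on k and C for each setting, and evaluate it on families withheld from training. Your development set is large enough for fitting.
4. If the best setting has accurate neighbours, make it the default and document the window.
5. If the window is too narrow, test a chemical mode, which has a wider working range. Ignore hydrogens and join consecutive residues. Also join residues with a hydrogen-bond donor and acceptor within 3.8 Å; side-chain carbons of Ala, Val, Leu, Ile, Met, Phe, Trp, Pro or Tyr within 5.0 Å; side-chain nitrogen and oxygen atoms of Arg, Lys, His, Asp or Glu within 6.0 Å; or disulfide sulfurs within 2.2 Å. Don't substitute all heavy-atom contacts within 5.0 Å, which fails to separate the classes.
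6. In that mode, tune the hydrogen-bond distance first. Separation is absent at 3.2 Å and visible from 3.4 to 5.0 Å, weakening beyond 3.8 Å. The hydrophobic distance matters little.
7. If nothing separates, inspect the coordinates and labels before trying other descriptors.

Your documentation should say that accuracy on predicted, ligand-bound or lower-resolution structures is unestablished. Ship the fitted classifier together with the network settings it was trained on, and print those settings with every result.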